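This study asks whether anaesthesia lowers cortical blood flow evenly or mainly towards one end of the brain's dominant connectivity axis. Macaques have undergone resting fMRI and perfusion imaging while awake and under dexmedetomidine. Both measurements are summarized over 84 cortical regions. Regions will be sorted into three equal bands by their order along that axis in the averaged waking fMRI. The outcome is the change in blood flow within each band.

We considered whether the embedding needs a broad comparison of settings. That need arises when gradient range, the maximum minus the minimum, is compared between states in coarsely parcellated data. The defaults can then miss a contraction that a cosine kernel or 50–90% density reveals. In this study, the gradient supplies only an ordering from a single state. Its range enters no test, and the state contrast comes from perfusion. We will therefore use the standard pipeline.

1. We will apply the same motion and image quality criteria to all sessions, settling exclusions before examining blood flow.

2. We will correlate regional time series in each waking scan and apply the Fisher transformation. Matrices will be averaged within animals, then across animals, and converted back to correlations.

3. We will retain the strongest 10% of each row, calculate normalized angle affinities, and run diffusion map embedding with alpha 0.5. The corresponding BrainSpace sparsity is 0.9.

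4. As routine quality control, we will inspect the eigenvalues and view the first gradient on the cortex, checking that it does not simply follow signal dropout. Its arbitrary sign will be set so that primary visual cortex falls in the lower half.

5. We will rank the regions and form three bands of 28. Membership will then be frozen for all animals and both states.

6. For each animal, we will calculate mean blood flow per band and subtract the waking value from the anaesthetised value.

7. We will test the interaction between state and band in a repeated-measures model, treating the animal as the unit of replication.

8. We will report each band's change with its confidence interval, show the individual animals, and list the regions in each band. Conclusions will concern where blood flow changes along the waking axis.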